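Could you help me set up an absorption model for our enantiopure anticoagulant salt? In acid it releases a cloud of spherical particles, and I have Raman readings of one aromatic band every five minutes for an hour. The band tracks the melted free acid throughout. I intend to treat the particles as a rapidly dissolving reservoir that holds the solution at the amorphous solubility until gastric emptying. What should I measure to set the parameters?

A Raman band can occupy the same position in a melt and in a polymorph you have never measured. Droplets can also stay spherical after crystallizing. Your reservoir may therefore be crystalline for much of that hour, in which case the model could overpredict absorption.

First, establish its lifetime. In replicate runs, examine the cloud, salt surface and any deposit immediately and wet at each time point, recording pH and dissolved concentration.

Second, test each for order by second harmonic generation, which suits enantiopure crystals. Vary the polarization, verify a narrow line at half the excitation wavelength, and use Raman overlays to discount starting salt. Polarized microscopy or diffraction can substitute.

Third, widen your spectra to cover the fingerprint region and 2850–3100 cm⁻¹. Check suspected new forms by powder diffraction, allowing for changes on drying.

Use amorphous solubility only over the period when whole spectra match the melt and no order is detected. If crystals appear, add a conversion step and measure that form's solubility and dissolution rate.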